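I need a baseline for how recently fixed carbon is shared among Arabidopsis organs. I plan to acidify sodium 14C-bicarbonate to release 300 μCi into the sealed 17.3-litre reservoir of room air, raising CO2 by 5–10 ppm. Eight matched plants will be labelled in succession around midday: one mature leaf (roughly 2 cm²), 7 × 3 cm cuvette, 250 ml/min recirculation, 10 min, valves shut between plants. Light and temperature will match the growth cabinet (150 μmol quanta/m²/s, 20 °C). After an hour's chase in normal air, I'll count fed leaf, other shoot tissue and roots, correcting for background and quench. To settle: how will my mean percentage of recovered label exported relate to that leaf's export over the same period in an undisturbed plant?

Let's first see whether we run down the reservoir. Our 17.3 litres of room air hold roughly 300 μmol of CO2. A 2 cm² leaf fixing roughly 6 μmol/m²/s takes about 0.7 μmol in ten minutes, so eight leaves remove about 2%. We would need a fall of tens of percent to alter allocation much. Opening the cuvette between plants also loses some label, but dilution of the label cancels when we express each plant as a percentage of its own total.

Could the leaf be starved within the cuvette? The flow delivers about 4 μmol of CO2 per minute against uptake of about 0.07, so drawdown is again around 2%. The added 5–10 ppm is equally minor, and light and temperature match the cabinet.

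Then we have handling. Crushing the petiole would impede export, but gentle enclosure for ten minutes, followed by an hour free of the cuvette, should have little effect. Any brief disturbance would have to persist through much of the chase to shift our mean substantially.

So we should expect our mean to be a good estimate of the share of newly fixed carbon that the same leaf would export undisturbed over that period, with no appreciable drift from first plant to eighth. We calculate it as other shoot plus roots, divided by total recovered label. Respired label is omitted, but that loss should be small over an hour in the light. We can proceed as planned and report it as a midday, one-hour baseline, since label stored in starch will be exported later.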